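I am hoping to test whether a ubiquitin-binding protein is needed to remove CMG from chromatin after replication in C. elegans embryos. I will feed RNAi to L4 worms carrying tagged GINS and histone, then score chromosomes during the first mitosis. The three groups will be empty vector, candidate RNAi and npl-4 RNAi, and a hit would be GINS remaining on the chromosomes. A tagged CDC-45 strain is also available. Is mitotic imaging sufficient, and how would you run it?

Compare all three groups at the same mitotic stage, because your result depends on seeing CMG when normal embryos have already cleared it. Empty vector defines successful removal, and npl-4 RNAi shows what blocked removal looks like.

Mitotic scoring causes trouble when someone blocks unloading, finds no CMG and concludes that it never assembled. Depleting the activator SLD-2 can produce that absence too, so such experiments need movies from meiosis II. You are asking about unloading and scoring retention. Retained CMG has necessarily been assembled, and you are inferring no assembly role, so your readout suits your question.

1. Feed the three groups in parallel, for example for 48 hours at 20 °C, and verify that the candidate is depleted.

2. Record the first mitosis from prophase through anaphase, holding temperature, illumination and exposure constant. Use the histone channel to match stages.

3. Draw a chromosome mask from the histone image, measure GINS inside it, and subtract local background. Do this without knowing which treatment each embryo received.

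4. Inspect the controls before the candidate. Empty-vector chromosomes should have little GINS by metaphase, whereas npl-4 chromosomes should retain it clearly. Repeat any session in which they fail to separate.

5. Compare the candidate with both controls across independent feedings, counting embryos rather than frames as your observations.

6. Repeat the experiment in your CDC-45 strain. Retention of both components supports persistence of the whole helicase.

7. Note any chromosome bridges or marked cell-cycle delay, since unfinished replication can also leave helicases on DNA and would need following up.

Go ahead with mitotic imaging as planned. If GINS and CDC-45 reproducibly remain, with no sign of incomplete replication, conclude that the protein is needed for efficient CMG unloading.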